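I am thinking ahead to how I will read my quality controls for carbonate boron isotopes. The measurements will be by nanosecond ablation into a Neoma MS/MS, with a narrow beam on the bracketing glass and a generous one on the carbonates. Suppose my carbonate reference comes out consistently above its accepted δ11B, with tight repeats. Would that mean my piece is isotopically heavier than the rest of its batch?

I would suspect my beam sizes before blaming the material. A carbonate beam wider than the glass beam raises δ11B on this system, and tight repeats cannot reveal a steady bias. I mustn't dismiss this because a plasma-loading model predicts low readings, since that prediction has the wrong sign here. I'll remeasure with one diameter between 50 and 80 μm and the same laser settings for both materials, judging the mean against the accepted value. If it agrees, I'll keep the reference piece and run every unknown that way.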